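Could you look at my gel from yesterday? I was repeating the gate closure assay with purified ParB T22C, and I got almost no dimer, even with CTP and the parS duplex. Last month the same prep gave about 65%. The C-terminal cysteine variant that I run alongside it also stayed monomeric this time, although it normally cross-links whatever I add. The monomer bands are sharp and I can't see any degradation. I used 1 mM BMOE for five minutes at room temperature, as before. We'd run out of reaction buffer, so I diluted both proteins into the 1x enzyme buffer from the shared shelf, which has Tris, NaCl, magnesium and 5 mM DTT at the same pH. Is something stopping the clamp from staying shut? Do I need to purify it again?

The DTT is almost certainly the culprit, and you shouldn't need to purify again. At 5 mM it supplies 10 mM thiol against 2 mM maleimide, quenching the BMOE. I can't see the gel here, but your C-terminal control failing too points to the chemistry rather than clamp closure.

1. Remake the buffer without DTT or 2-mercaptoethanol, keeping the magnesium.
2. Dilute both proteins from their original stocks, or spin-desalt yesterday's dilutions if unreacted material is precious.
3. Run the C-terminal variant in both buffers, alongside T22C with and without CTP and parS in the new one. Add DTT only to quench.

If the control still fails, make fresh BMOE in dry DMSO. Should that not help, reduce the proteins with DTT, desalt and cross-link immediately.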